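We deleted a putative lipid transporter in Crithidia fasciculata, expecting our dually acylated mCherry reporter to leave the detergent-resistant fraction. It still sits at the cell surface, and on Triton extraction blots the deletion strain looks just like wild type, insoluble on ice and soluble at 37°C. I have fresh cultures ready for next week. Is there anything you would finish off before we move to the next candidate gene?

Keep this candidate until you have extracted between those temperatures. Your reporter could be much less securely associated and still pellet on ice, while 37°C frees it regardless.

First, try wild type at 16, 20 and 24°C, since the suggested 20°C has not been widely validated. Settle on the point where a little reporter first enters the supernatant. Next, extract three or more independent cultures per strain there for exactly 10 minutes in a regulated block. A reduced pellet/soluble ratio in the deletion strain would indicate weakening that your present blots cannot detect.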